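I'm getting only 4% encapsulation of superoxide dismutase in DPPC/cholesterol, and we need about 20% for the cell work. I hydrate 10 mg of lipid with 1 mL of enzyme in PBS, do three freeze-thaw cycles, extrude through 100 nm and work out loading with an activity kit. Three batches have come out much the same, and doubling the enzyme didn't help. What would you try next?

Raise the lipid concentration. At 10 mg/mL, 100 nm vesicles enclose only a few percent of the solution, so 4% is expected, and extra enzyme won't change that fraction.

1. Hydrate at 60 to 100 mg/mL, for example 40 mg in 0.5 mL.
2. Use eight to ten freeze-thaw cycles, hydrating, thawing and extruding at about 50 °C. Check that free SOD survives the same treatment.
3. Extrude through 400 nm, then 200 nm, stopping there if your cells allow, as larger vesicles hold more.
4. Remove free SOD and assay after complete lysis, with matching detergent and empty liposomes in the standards, since both can distort the kit.

If you still fall short, try dehydration-rehydration. Also check whether the cells really need 20%, or just enough units per mg of lipid.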